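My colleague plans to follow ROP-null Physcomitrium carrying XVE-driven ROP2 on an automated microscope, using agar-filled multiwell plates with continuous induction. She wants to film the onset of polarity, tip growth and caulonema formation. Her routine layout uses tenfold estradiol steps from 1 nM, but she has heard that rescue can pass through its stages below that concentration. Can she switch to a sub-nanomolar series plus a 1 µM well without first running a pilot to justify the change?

Yes. Inducible ROP2 restores development in stages across roughly 0.02–0.9 nM, because the processes need different total amounts of ROP. A twofold step can separate occasional tip growth from the first caulonemata. Filming in wells does not remove that biology, and her routine layout could begin above every transition she wants to record.

She should assign wells to 0, 0.02, 0.2, 0.4 and 0.9 nM and 1 µM, adding wild type with solvent and with 1 µM. Exact thresholds belong to a particular construct and locus, and this layout is how she finds hers. The micromolar well covers lines that need far more inducer to reach their maximum.

The movies should set the low thresholds, as morphology separates doses at which transcripts are barely detectable. She should confirm that uninduced colonies look null, and compare RNA at 0.9 nM and 1 µM before describing any plateau. Later runs can try finer steps around low transitions, or cover 1 nM to 1 µM if the top well adds expression or rescue. I recommend adopting the new layout from the first run.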